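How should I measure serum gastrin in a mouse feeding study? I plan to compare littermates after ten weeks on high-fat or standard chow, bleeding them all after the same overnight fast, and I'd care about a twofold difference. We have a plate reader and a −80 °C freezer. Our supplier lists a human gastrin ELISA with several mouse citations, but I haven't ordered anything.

**Best answer:** Most people would worry about the last meal, but your uniform fast covers that.

I'd look harder at borrowing an assay across species. A reagent proven on one version of its target can be blind to another. In fetal mouse ovaries, for instance, staining for TEX14 finds mature bridges between germ cells but misses many young ones, which haven't yet acquired the protein. If the kit similarly overlooks mouse gastrin, your diets could look alike when they aren't.

A human ELISA with mouse citations really can miss established hypergastrinaemia. The evidence covers just one kit, and the cause might instead be sensitivity or serum background. Prefer an assay shown to detect raised mouse gastrin. If you try this one, do spikes and dilutions, but also run about four known high-gastrin mice, such as acid-deficient mutants, against four matched normals. Human spikes can't test recognition of the mouse hormone. Unless those controls separate about as much as expected, switch to a mouse-validated radioimmunoassay.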